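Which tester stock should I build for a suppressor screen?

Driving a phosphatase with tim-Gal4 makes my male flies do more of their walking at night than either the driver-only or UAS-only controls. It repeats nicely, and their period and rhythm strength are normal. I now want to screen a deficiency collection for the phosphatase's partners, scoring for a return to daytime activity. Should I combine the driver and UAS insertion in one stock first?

Best answer: Before building anything, find out whether the phenotype belongs to the phosphatase. Even an unrelated protein made under tim-Gal4 can redistribute activity while the clock runs normally. Neither of your controls makes a Gal4-driven protein, so repeating that comparison cannot expose this. You could spend months mapping suppressors of expression burden.

Cross the driver to UAS-lacZ, UAS-luciferase and your line, matching background, copy number and ideally vector and insertion site. Add the outcrossed driver and all three outcrossed UAS lines. Monitor about 32 flies per genotype together, for five days in light-dark and at least four in darkness.

For each fly and lighting condition, compute (D − N)/(D + N) from mean day and night activity, and look at D and N too. Then run ANOVA with Tukey's test. The phosphatase must differ consistently from both unrelated proteins as well as its parental controls, in a way the UAS-only lines don't explain.

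If it does, build your tester. If lacZ and luciferase reproduce the shift, you have no evidence of a specific phenotype to screen.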